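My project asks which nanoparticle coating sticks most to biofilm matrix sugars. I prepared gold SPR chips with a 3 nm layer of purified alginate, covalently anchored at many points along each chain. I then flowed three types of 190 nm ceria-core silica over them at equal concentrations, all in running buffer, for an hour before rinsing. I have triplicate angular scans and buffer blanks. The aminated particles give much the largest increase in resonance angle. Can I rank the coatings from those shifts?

Yes, the angle shifts suit your question. They become misleading when particles enter a living biofilm micrometres thick, whose base can loosen and lower the angle for hours while particles arrive. In that setting, reflectivity at the dip minimum is the better early guide. Your surface is 3 nm of anchored alginate, so there is no mass of cells and matrix to withdraw from the sensing region, and bound particles sit directly within it.

Fit each dip for its angle and subtract the stable value just before injection. Subtract the buffer blank at matching times, then plot the corrected shift through binding and rinsing. Compare the coatings at the end of injection for total binding, and at one fixed time after rinsing for retained material. Report the mean and spread of your three replicates.

Because size, core material and concentration match, a larger shift indicates more bound particles. If the aminated batch keeps its lead after rinsing, by more than the replicate scatter, report it as the best retained on alginate in this buffer.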